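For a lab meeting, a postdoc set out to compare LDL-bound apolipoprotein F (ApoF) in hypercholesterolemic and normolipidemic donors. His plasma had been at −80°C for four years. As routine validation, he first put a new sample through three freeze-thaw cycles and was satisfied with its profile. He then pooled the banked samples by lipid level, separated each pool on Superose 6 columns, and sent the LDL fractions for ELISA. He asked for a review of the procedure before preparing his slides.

The main fault is that only the LDL fractions were sent. ApoF dissociates from LDL slowly at −80°C, and after four years little will remain there. The released protein elutes at approximately 96 kDa, in tubes he has not assayed. His freeze-thaw check could not reveal this, because the change takes months.

He should submit every fraction from just before LDL to after albumin and calibrate the columns with size standards. After splitting the ApoF profile at its valleys, he should sum concentration times volume under each peak. The quantity for his slides is:

**Original LDL-bound ApoF per mL = (ApoF in LDL + ApoF at 96 kDa) ÷ mL of plasma applied.**

The HDL-associated complex at 470 kDa is left out. Its apparent stability is the reason for assigning the new peak to LDL.

Each pool counts as one replicate, and the values should be labeled as reconstructed. Support for the correction is thin, so he should verify that the three peaks contain roughly 90% or more of the ApoF applied, and that newly drawn plasma shows nothing at 96 kDa.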